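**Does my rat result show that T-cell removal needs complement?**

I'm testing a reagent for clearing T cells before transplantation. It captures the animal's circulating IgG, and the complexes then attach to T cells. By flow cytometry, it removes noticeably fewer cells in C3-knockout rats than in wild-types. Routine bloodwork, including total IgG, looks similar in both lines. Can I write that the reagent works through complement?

**Best answer**

Your counts reflect the complexes each rat makes from its own antibodies, as well as its ability to clear coated cells. A lifelong knockout can have different IgG subclasses despite a normal total, and that alone could produce your whole difference.

Give both lines one batch of polyclonal IgG before the reagent, and see whether the gap survives. Pre-bleed for subclasses, then run reagent and vehicle in each genotype, ideally with and without supplementation. Pilot the IgG dose, since mouse regimens may not transfer, and avoid monoclonals, which can make the challenge fatal.

Once depletion has levelled off, confirm serum IgG and calculate 1 − (treated count / mean matching vehicle count). Put a confidence interval on the genotype gap, and check that IgG alone spares T cells.

A remaining gap makes a complement role more plausible. A closed gap means C3 isn't required under those conditions, although a submaximal reagent dose might reveal a modest contribution. Cross-check with acute complement depletion in wild-types. For now, write only that depletion is lower in the knockout line.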